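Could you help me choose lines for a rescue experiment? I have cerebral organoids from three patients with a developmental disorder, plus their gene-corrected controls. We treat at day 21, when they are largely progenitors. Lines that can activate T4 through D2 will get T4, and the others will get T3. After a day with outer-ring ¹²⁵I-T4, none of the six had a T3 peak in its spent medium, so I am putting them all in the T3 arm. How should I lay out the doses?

Hold off on assigning arms, because those traces cannot establish that any line lacks D2. Progenitor-rich organoids can contain active enzyme yet release no measurable T3. Retention inside cells is one unproven explanation, and destruction by deiodinase-3 (D3) is another.

First, retest every line as a sonicate, using several pools harvested exactly on day 21. Activity can climb steeply over a few days, so mismatched ages could mimic a genotype effect.

Start with 200 µL reactions in phosphate-EDTA-sucrose buffer containing 75 µg protein, 20 mM dithiothreitol, 2 nM T4 and 100,000 cpm of tracer purified that day. Be sure to add 10 nM unlabeled T3 to shield the radioactive product from D3. Incubate for two hours at 37°C beside tissue-free blanks, add 400 µL cold methanol, and chromatograph the cleared extract. Adjust conditions until formation is linear and T4 consumption stays below 20%.

Activity equals 2 × net T3 fraction of counts × pmol T4 ÷ (mg protein × hours). Keep a T4 arm for every active line. The assay establishes capacity, and your rescue will test whether the living tissue responds.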